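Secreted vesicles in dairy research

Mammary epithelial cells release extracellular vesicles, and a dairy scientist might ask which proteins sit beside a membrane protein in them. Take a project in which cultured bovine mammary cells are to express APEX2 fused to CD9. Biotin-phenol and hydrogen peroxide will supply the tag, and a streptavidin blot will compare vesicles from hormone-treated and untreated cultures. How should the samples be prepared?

Harvest the medium before adding either reagent. In human HEK293 cultures expressing APEX2-GABARAP, labelling on the dish marks the cells but leaves their vesicles without detectable biotin, whereas labelling pelleted vesicles works. Bright cell lysates therefore say nothing about vesicle labelling, and the on-dish route should be considered unverified for bovine cells.

For this project, clear the medium, concentrate it tenfold and precipitate the vesicles with polymer. Label and quench each intact pellet away from the cells, starting with live-cell doses, and blot it beside an equal load of a pellet given no peroxide.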